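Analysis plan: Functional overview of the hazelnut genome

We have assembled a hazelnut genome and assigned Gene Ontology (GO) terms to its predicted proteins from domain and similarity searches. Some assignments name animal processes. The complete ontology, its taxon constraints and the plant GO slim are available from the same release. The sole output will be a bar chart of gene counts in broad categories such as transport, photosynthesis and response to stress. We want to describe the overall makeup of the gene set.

We will map the annotations to the plant GO slim in the standard way.

Restricting GO to plants causes trouble when detailed labels are needed and forbidden terms are deleted along with their descendants or regulators, some of which describe real plant processes. That situation calls for a vocabulary built upward from experimental annotations across the clade. Our only output is a chart of broad categories, which requires no branch deletion and displays no detailed terms. The slim is sufficient.

Each annotation will be mapped through the intact ontology using "is a" and "part of" links. We will count each gene once per category and allow it to appear in several categories. Genes with no annotation, and those reaching only a root term, will be reported separately. Biological process, molecular function and cellular component will have their own panels.

The caption will give the GO release, explain that categories overlap, and state that the assignments are computational predictions. We will draw no conclusions about specific pathways from these counts.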